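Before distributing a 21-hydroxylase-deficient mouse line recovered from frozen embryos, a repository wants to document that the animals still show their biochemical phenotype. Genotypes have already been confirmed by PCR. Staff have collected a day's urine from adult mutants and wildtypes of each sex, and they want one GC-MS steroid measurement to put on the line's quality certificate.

Urinary steroids reflect adrenal output and subsequent metabolism. Lacking adrenal CYP17A1, these mutants accumulate progesterone, then hydroxylate it beyond what human metabolism predicts. Reduction takes mass 314 to 318, and three hydroxylations give 366. Therefore, measure trihydroxylated tetrahydroprogesterone (tentatively 6, 11, 16) in both sexes. Its methyloxime-trimethylsilyl derivative calculates to 366 + 29 + 4 × 72 = 683. Evidence covers one line, so confirm enrichment with same-sex full scans, excluding tetrahydrocortisol by spectrum and retention index. Tetrahydrocorticosterone supports only female results, being undetectable even in wildtype males.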